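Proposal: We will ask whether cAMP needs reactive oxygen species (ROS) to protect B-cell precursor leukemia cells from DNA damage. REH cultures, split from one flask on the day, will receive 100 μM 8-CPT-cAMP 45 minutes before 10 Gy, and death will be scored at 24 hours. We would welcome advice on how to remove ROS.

Review: Variation between cultures is the obvious concern, but splitting one flask takes care of it. I am more interested in the inference, which will rest on the difference that one inhibitor makes. Such a difference includes everything the inhibitor does, intended or otherwise. In sea urchin embryos, Smad6 blocks the developmental signal BMP, but slightly higher doses probably block a second signal, Nodal, making BMP appear to control more tissue than it does.

Your inhibitor will be an antioxidant, and any killing it adds will pass for lost protection, and hence for ROS dependence. The customary choice, N-acetylcysteine, has just this defect. Although tolerated alone, it causes heavy apoptosis in these cells when combined with 8-CPT-cAMP, seemingly for reasons other than scavenging.

Please specify 100 μM ascorbate, added an hour before the agonist. Include unirradiated vehicle, single treatments and the combination, and confirm ROS suppression with CellROX Green two hours after irradiation. If the combination kills clearly more than either component, change the scavenger, because subtracting that background will not repair the comparison.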